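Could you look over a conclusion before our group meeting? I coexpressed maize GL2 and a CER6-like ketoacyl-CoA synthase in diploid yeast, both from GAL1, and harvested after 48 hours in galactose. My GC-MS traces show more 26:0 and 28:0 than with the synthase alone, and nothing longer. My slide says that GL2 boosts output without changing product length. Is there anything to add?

Hold that claim, because galactose induction can hide an entire elongation cycle with maize pairs. Move both genes behind the constitutive GPD promoter on high-copy plasmids, and grow a wild-type diploid in selective glucose medium at 30°C for 72 hours. Change promoter, sugar and time together, since nobody knows which matters. Include empty-vector and both single-gene controls, and verify trace 30:0 detection with a standard. A longer product unique to the pair supports extension. Repeat in a second diploid. For now, label your slide "No extension detected under GAL1, galactose, 48 hours; limit provisional."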